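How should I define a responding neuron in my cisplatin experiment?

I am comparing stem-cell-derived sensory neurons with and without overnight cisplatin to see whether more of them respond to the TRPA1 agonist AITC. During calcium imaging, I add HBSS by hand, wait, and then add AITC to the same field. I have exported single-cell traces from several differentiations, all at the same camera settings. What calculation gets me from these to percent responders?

Use each well's HBSS response to set its cutoff, but never let that cutoff exceed a fixed noise boundary.

The boundary matters because pipetting is a mechanical stimulus, and pretreated neurons may fire in response. If about a tenth of the cells give a full response to HBSS, the usual mean + 3 SD is roughly as large as that response. You would reject real AITC responders and might conclude that cisplatin reduces sensitivity. A 99th percentile also fails once more than 1% react.

1. Take about 10 seconds of baseline and 35 seconds after each addition. Confirm that pipetting was matched and that signals recovered before AITC.

2. For each cell and addition, subtract the immediately preceding baseline from the smoothed peak to get ΔF.

3. Before comparing groups, pool HBSS values from untreated wells across differentiations. Choose one value, C, above their noise and below unmistakable agonist responses. It must come from your own setup.

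4. Using every cell in a well, compute `cutoff = min(mean(ΔF_HBSS) + 3*SD(ΔF_HBSS), C)`.

5. Report the percentage whose AITC ΔF exceeds their well's cutoff.

6. Also report the percentage whose HBSS ΔF exceeds C. This reveals mechanical sensitivity that a cutoff built from those same responses would conceal.

7. Plot HBSS responses and uncapped cutoffs by treatment. A tail of large responses and frequent capping after cisplatin suggest real activity. Move C through a reasonable range and see whether your conclusion holds.

8. Since adding AITC also disturbs the cells, repeat the comparison among HBSS-negative neurons, remembering that they are a selected population. Confirm specificity with a TRPA1 antagonist.

This rule rests on one culture system and may not be optimal. Inspect the traces in capped wells, because technical noise there can produce false positives. If noise and real responses overlap heavily, the rule is unsuitable.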